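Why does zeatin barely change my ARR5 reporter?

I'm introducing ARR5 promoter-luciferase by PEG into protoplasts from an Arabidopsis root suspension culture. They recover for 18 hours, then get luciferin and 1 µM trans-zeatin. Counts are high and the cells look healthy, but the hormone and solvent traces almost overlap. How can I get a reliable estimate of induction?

Most people would first divide each trace by its starting value, but that cannot recover the response. Fold induction is 1 + S/B, where S is hormone-dependent light and B is background. During your 18-hour recovery, the plasmid makes luciferase without hormone, which probably swamps S. Rescaling leaves that proportion unchanged.

Shorten the recovery to about 6 hours at 25°C. Then split the cells into four or more wells per condition, supply 200 µM D-luciferin, and take a baseline every 5 minutes for an hour. Add your zeatin or solvent at hour 7 and restart the reader straight away. A fast promoter should peak roughly 1 to 2 hours later. Provided the baselines agree, report both the ratio and the difference of the areas under the treated and solvent curves.

Expect dimmer wells, and judge the run by how clearly the conditions separate. The timing comes from a single culture, so try 4 and 8 hours as well. If the traces still overlap, check an endogenous target by qPCR to see whether the cells themselves respond.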